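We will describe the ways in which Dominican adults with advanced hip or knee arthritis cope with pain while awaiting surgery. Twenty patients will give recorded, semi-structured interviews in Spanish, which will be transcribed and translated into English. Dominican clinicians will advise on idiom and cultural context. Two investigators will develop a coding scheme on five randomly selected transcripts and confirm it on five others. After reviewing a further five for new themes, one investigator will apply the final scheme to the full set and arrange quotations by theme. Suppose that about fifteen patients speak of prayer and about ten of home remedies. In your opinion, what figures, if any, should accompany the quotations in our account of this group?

Let's put the sizes on the board. We have twenty people, so each is worth five percentage points, and the two themes differ by five people. We use fifteen transcripts to develop and check the scheme, but all twenty receive the final coding, so our denominator stays at twenty.

Could a single coder distort the tally? Another reader might draw the boundaries differently, but praying and taking a herbal tea are concrete things to recognise, two investigators have agreed the scheme, and Dominican clinicians can help separate a conventional "si Dios quiere" from prayer used against pain. At a rough guess, recoding would move one or two people. We would need about five to move before prayer stopped being a majority theme, so this is unlikely to alter our account.

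We should also consider that semi-structured conversations do not prompt everyone identically. Someone may use a remedy and never mention it. That would matter if we treated silence as non-use, but we can count who spoke of something accurately without making that assumption.

So we should give simple counts beside the quotations: "Fifteen of the twenty participants described prayer, and ten described home remedies," using the exact final tallies. We count each person once per theme, note that the themes can overlap, and say whether the topics were prompted. Percentages add little, and confidence intervals or tests are unnecessary for describing this group. The counts show how widely each theme was voiced in these interviews, without estimating its prevalence among Dominican patients generally.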